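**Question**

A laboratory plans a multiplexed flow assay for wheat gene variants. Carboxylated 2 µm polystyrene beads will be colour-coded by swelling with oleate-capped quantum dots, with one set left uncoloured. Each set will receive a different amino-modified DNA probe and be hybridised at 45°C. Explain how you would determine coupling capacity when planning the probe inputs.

**Model answer**

Coding introduces a second material that may register in a count of surface groups. Whenever a signal has an extra contributor, assigning it all to one source gives an overestimate. On enzyme-coated sensor chips, for example, the loss of cleaved ligand is probably mistaken for ordinary dissociation, making binding look weak.

For these beads, titration would add apparently oleate-derived groups, inaccessible to probes, to the useful carboxyls. The coloured sets would seem well supplied with sites, and their weak signals might be blamed on hybridisation.

In fact, the dots concentrate at the surface and probably block it. Couplable carboxyls can drop to about a third despite a higher titration value, so the uncoloured set cannot represent the others.

I would assay every set after coding. I would activate replicate 5 mg samples with EDC/sulfo-NHS at pH 5, then saturate them with N-APPA overnight at pH 8. After washing, I would cleave with 4 mM TCEP for 45 minutes and measure 2-thiopyridone at 343 nm in the pooled supernatants, free from bead scattering. Since DNA is bulkier, I would treat each result as a maximum and optimise probe input separately.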